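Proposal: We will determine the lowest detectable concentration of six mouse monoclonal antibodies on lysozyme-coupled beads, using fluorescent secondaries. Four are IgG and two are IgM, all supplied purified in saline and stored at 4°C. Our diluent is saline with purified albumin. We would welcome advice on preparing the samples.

Review: Faint signals invite the question of what else enters the well, since a sample's other ingredients can stifle detection. In unheated serum, complement can lower bead signals two- to tenfold and hide weak antibodies. Laboratories differ on this, so serum users should check whether 30 minutes at 56°C helps, particularly for scarce IgM, which dilution may not rescue.

However, that interference requires complement, and neither your purified antibodies nor your diluent supplies any. Leave them unheated. Make twofold dilutions, run them in duplicate with the secondary for each isotype, and include diluent blanks and antigen-free beads. Report the lowest concentration that reliably exceeds background.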